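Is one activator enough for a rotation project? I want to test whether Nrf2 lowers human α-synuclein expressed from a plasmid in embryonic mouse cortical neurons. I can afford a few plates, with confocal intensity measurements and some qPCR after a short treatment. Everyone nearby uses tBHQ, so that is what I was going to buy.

Make it CDDO-TFEA, and buy trichostatin A (TSA) to relieve these neurons' repression of Nrf2. Eight hours of 1 µM TSA followed by 24 hours of 250 nM CDDO-TFEA lowers over-expressed α-synuclein. Substituting 10 µM tBHQ gives no detectable reduction, for reasons still unresolved. This is known in trophically deprived medium, so check yours. Without astrocytes present, verify that TSA increases Nrf2 mRNA, then measure α-synuclein, Hmox1, Nqo1, Jun and survival, including single-drug and Nrf2-knockout controls. Base your verdict on that experiment.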